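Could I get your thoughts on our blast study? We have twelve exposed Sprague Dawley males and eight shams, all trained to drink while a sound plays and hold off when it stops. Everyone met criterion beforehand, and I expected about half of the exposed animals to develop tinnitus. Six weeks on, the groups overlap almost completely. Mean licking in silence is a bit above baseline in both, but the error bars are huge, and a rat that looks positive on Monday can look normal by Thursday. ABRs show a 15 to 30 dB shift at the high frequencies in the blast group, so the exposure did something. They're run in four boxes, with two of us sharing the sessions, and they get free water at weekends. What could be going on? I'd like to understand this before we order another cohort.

My best bet is that thirst is swinging your scores. Free water at weekends leaves rats in a different state on Monday than on Thursday, and drift in the shams points to the procedure. Plot silent licks, licks during sound and body weight by weekday. If they cycle together, use the same daily ration all week, within your welfare protocol, or resume restriction on Sunday and score only Tuesday to Friday.

Next comes weakening suppression, particularly if licking in silence is no longer punished. This would appear as a climb across sessions in both groups. If so, give everyone identical refresher training, then keep a mild shock throughout testing, on at most half of silent licks and no more than ten times per session. This can keep shams suppressed while tinnitus-like licking persists, although retraining after the blast may mask some tinnitus.

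Then split the data by box and operator. A noisy fan, speaker hiss, weak shock or unreliable lick sensor can add considerable scatter. Check each box, and keep each rat's box, handler and time fixed, balanced across groups.

Once that is settled, collect two more weeks of data and classify individuals against the sham range, using silent licking relative to licking during sound. Six affected rats could easily disappear in a noisy group mean.

I would hold the order until then. If shams stabilize and nobody separates, retest at ten to twelve weeks before changing the blast, since a threshold shift does not guarantee tinnitus.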